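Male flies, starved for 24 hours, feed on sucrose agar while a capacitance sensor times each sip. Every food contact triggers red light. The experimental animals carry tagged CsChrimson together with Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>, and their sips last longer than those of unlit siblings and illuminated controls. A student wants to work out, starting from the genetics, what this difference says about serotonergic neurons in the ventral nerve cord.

The tub>Gal80> cassette releases Gal4 wherever Flp has acted, regardless of anatomical boundaries. The released Trh population can include a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons, with the SEL cells positioned like sugar-responsive ones. Light activates them all, so:

Sip change = f(cord, SEL, PLP).

One joint measurement cannot separate three contributions. Therefore, count tagged, serotonin-positive cells in both clusters across several brains, and attribute the change to every labeled group. The expression reduces to f(cord) only when brain labeling is verifiably absent, so credit the cord only if sips still lengthen then.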